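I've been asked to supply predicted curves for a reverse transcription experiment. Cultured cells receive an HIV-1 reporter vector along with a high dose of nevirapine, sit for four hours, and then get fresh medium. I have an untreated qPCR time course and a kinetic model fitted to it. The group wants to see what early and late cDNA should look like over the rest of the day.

My first impulse is to switch the rate back on and let the waiting particles produce a burst. That assumes the drug vanishes and the particles stay competent.

The relative rate is roughly 1/(1 + C/K), with K near 0.1 μM, so retaining just 1% of a 10 μM dose would halve it. Decay at around 0.3 per hour would leave only about a third of the particles. Even allowing for decay can overpredict recovery, and I can't say that retained drug explains the rest.

So I'll draw the first hours flat or gently rising, shallower than the untreated initial rise, with late cDNA further behind. The evidence is thin, so I'll mark the depth and duration as unknown.

To measure them, I'll request untreated, pulsed and continuous-drug wells with matched medium changes, sampled at removal, hourly and much later, all scaled to one untreated reference. I'll inspect the residuals after removal separately. If my model overshoots, I'll try a lag or a fraction that never restarts, then test it on a pulse schedule I haven't fitted.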